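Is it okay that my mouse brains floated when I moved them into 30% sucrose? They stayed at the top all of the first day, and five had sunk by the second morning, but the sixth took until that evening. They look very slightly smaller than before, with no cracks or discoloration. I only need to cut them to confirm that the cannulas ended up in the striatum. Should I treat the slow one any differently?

Yes, that's entirely normal, and you can treat the slow brain just like the others. Fixed brains float because they are less dense than 30% sucrose, and they sink as the sucrose soaks in. One to three days is typical for a mouse, with differences down to size, fixation or a trapped air bubble. Slight shrinkage is expected too, because the sucrose draws out water.

Now that all six have sunk, they are ready to cut. They can wait in sucrose at 4 °C for a week or so, ideally with 0.02% sodium azide. For a longer delay, freeze them and store them tightly wrapped at -80 °C.

Before freezing, photograph the entry holes and nick the cortex on one side, away from the cannula, so you can tell left from right. Blot off the sucrose, embed in OCT and freeze on powdered dry ice. Let each block warm to about -20 °C in the cryostat for half an hour, then cut coronal sections at 40 to 50 µm. A freezing sliding microtome works equally well.

Collect every section through the track, plus a few on either side, because the tip may appear in only two or three. Mounting straight onto charged slides keeps them in order and stops the tissue around the track from falling apart. It also helps to photograph the block face as you go, in case you lose the crucial section.

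The track is often visible unstained, but cresyl violet makes the landmarks clearer. If you infused a fluorescent dye, use DAPI instead. Match the deepest point of the track to an atlas using the corpus callosum, ventricles and anterior commissure, since shrinkage makes measured depths a little unreliable. If your injector extended beyond the guide cannula, look for its finer track below, as the end of that marks the infusion site.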